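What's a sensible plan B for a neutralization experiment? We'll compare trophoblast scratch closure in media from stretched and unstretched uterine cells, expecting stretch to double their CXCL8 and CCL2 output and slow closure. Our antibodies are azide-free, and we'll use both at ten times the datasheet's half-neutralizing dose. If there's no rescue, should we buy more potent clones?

Best answer: Preservative toxicity is the first thing people suggest, but azide-free stocks remove that suspect. Look at the mismatch between a modest rise and a near-total block. When a signal is useful at its usual level and harmful above it, cancelling nearly all of it can be as bad as leaving it high.

A doubling means that only about half your chemokine is surplus. Stronger clones could deepen the shortage, and a second failure would persuade you to drop a sound hypothesis.

Trophoblasts probably need their baseline CXCL8 and CCL2 to migrate, so try less antibody first. You can't calculate the dose from that one-half figure. Find it in the scratch assay by halving repeatedly from your starting concentration, with each antibody alone and both together. Give stretched and unstretched media every dose, plus IgG-matched isotype wells. Keep the lowest dose that nearly restores normal closure and doesn't slow the unstretched control.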